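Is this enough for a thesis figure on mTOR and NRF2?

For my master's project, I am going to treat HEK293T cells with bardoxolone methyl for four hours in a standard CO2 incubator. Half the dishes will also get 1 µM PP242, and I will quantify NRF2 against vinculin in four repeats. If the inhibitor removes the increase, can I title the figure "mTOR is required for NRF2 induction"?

Not from that design. PP242 does stop drug-induced NRF2 accumulation in normally oxygenated HEK293T cells, yet the increase survives Torin1, rapamycin, and removal of serum and amino acids. That probably reflects off-target activity, although PP242 could be shutting down mTORC1 more fully. Experience is mixed across labs, so try them side by side in your dishes, with and without activator. Prioritize Torin1, another active-site inhibitor, and show that it reduces S6K1, 4E-BP1 and AKT Ser473 phosphorylation at least as much. Until Torin1 and genetic evidence agree, put PP242 in the title in place of mTOR.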